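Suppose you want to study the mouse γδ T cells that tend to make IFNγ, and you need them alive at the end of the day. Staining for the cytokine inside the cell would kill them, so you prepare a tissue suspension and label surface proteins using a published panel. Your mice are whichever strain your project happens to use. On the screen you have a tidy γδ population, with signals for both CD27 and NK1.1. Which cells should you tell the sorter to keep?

Read the cage card before you answer. In C57BL/6J mice, NK1.1 runs higher on the CD27⁺ cells that lean toward IFNγ. In FVB/n lung and lymph nodes, the relationship flips, and it runs higher on CD27⁻ cells that lean toward IL-17. The lung is full of such cells, mainly Vγ6⁺, so a technically perfect NK1.1 sort there will probably hand you mostly the opposite of what you wanted.

With FVB/n, then, gate live, single CD45⁺ CD3⁺ TCRδ⁺ cells, set CD27 against a fluorescence-minus-one control, and keep every CD27⁺ cell. Insisting on NK1.1 as well throws away scarce material for no proven benefit.

Our knowledge here is limited to two strains. For any other, plot NK1.1 against CD27 in your tissue first, preferably alongside C57BL/6J.

Remember, too, that CD27 gives you only an enrichment. Take some cells you kept and some you rejected, treat them for three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A to see what you collected.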